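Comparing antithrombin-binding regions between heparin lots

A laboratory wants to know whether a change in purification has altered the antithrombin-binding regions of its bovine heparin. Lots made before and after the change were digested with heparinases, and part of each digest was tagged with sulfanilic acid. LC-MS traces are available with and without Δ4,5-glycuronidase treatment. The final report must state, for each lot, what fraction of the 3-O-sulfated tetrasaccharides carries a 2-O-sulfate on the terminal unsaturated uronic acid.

Classify the peaks with Δ4,5 2-O-sulfatase before summing any areas. Summing the glycuronidase survivors would inflate the fraction, because many 3-O-sulfated tetrasaccharides resist that enzyme despite having a free 2-OH. Cleavage supports a free 2-OH, but survival leaves the position unknown.

Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0. Add 20 milliunits of sulfatase alone and leave it for 24 hours at room temperature, alongside an untreated aliquot and, ideally, a known 2-O-sulfated tetrasaccharide. Compare the traces at 265 nm.

Count a peak as 2-O-sulfated when it shrinks and a product 79.96 Da lighter grows at another retention time, often within an existing peak. Unchanged peaks probably have a free 2-OH. Partial conversion may mean that isomers coelute, so investigate before counting the whole area.

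Next, examine the untagged compounds beside references of both types. Terminal 2-O-sulfation moves the absorbance maximum near 232 nm about 2 nm lower. Divide the area of peaks positive in both tests by the total area of unsaturated 3-O-sulfated tetrasaccharides, and report tentative peaks separately.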